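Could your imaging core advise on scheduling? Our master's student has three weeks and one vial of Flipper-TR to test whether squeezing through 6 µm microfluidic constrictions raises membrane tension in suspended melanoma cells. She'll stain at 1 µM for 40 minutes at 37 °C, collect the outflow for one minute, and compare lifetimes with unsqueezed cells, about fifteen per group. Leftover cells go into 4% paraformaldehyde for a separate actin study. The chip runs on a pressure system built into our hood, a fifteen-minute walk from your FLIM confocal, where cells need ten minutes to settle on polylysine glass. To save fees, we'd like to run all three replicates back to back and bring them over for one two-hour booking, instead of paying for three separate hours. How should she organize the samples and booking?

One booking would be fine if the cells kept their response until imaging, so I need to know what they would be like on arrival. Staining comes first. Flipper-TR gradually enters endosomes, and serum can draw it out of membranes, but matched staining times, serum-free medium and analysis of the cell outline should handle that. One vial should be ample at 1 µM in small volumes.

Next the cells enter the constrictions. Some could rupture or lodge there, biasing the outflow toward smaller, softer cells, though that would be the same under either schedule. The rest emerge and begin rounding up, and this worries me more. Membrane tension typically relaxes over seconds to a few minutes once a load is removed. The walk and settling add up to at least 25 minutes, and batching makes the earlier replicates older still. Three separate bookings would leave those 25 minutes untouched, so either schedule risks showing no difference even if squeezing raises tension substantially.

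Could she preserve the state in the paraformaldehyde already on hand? A known stimulus would let her find out. Swelling cells in half-strength PBS raises membrane tension, so if stained cells fixed while swollen read higher than cells fixed in full-strength PBS, a tension-related signal has survived. I could not predict that outcome from how the probe works. It has been found experimentally that the difference does survive, provided cells are stained alive and fixed before they recover. Why it survives is unsettled, and it has not been widely tested across lines, so she should include that pair and trust a null result only if it separates.

I would keep the single two-hour booking, on the day of the runs. For each replicate, she should stain for 40 minutes, collect for one minute and immediately fix in 4% paraformaldehyde for 15 minutes at room temperature, then rinse twice. Unsqueezed cells get the same treatment. Fixation cannot wait until all three runs finish, because about ten minutes of recovery can erase the response.

Here she can settle the fixed cells on polylysine and measure the outline at each cell's equator. Comparing diameters in those images will show whether the chip selected smaller cells. A longer lifetime than in the fixed controls would be consistent with raised tension.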